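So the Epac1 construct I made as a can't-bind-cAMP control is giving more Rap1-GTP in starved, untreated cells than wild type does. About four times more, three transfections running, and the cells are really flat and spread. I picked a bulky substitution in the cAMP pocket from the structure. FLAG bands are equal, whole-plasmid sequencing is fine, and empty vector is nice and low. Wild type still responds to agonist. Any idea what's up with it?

You've most likely made a constitutively active Epac1. The cAMP-binding domain is also the autoinhibitory lid on the catalytic region, and a bulky residue can favour the open state, either by mimicking bound cAMP or by disrupting the domain. It may well be unable to bind cAMP, but no longer need it. The flat, spread cells fit high Rap1 activity.

The less likely alternative is that it has become sensitive to basal cAMP. Run an 8-pCPT-2'-O-Me-cAMP-AM dose response beside wild type, using less DNA so that Rap1 loading doesn't saturate. High and flat suggests constitutive activity, while a left shift suggests sensitisation. Adding a GEF-inactivating mutation should bring Rap1-GTP and spreading back to baseline, confirming that they come from Epac's own activity. For proof of cAMP independence, measure exchange with purified protein and no cAMP.

Either way, replace it as your control with R279E (human numbering), the established binding-defective mutant, and check that it has low basal activity and ignores agonist in your cells. If that misbehaves, GEF-dead Epac1 is a usable negative, although it tests catalysis rather than binding.

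Keep your mutant, since it could be a handy way to activate Epac signalling without touching PKA.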